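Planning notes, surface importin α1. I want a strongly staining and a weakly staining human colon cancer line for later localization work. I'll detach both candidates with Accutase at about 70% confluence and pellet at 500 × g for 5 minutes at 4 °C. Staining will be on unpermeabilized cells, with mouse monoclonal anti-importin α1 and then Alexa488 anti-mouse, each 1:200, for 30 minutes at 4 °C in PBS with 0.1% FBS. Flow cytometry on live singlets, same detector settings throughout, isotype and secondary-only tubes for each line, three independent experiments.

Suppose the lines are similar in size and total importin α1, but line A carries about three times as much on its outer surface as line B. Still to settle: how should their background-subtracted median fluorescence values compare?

Antibodies cannot cross an intact plasma membrane, and staining at 4 °C largely stops endocytosis, so live cells are labelled only on the outside. The primary binds in proportion to the accessible epitope, and the secondary adds about the same number of fluorophores per bound primary on either line. At fixed detector settings, fluorescence above background is therefore roughly proportional to surface antigen per cell. The intracellular pool contributes essentially nothing once dead cells are gated out.

Could the monoclonal also bind an unrelated surface molecule? The isotype and secondary-only tubes would not reveal that, since it would depend on this antibody's own binding site. To upset the comparison, though, the molecule would have to survive Accutase, hold the antibody through washing and give a signal comparable to the real one. To reverse the ranking, it would have to favour B by more than twice B's entire specific signal. Nothing about these lines or this antibody points to such a molecule, so it is no reason to change the prediction.

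Line A should give a background-subtracted median about three times that of line B. I'll subtract each line's own isotype median on the linear scale and calculate the ratio within each experiment. The raw medians will differ by less than threefold because both include autofluorescence and nonspecific binding. For illustration, a background of 100 with readings of 700 and 300 gives corrected values of 600 and 200.

The ratio will vary somewhat between runs, more so if B sits near background, but A should be higher in all three. Since the cells are similar in size, this also means roughly three times the surface density. A will be my strongly staining line for the localization work, and B my weakly staining one.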